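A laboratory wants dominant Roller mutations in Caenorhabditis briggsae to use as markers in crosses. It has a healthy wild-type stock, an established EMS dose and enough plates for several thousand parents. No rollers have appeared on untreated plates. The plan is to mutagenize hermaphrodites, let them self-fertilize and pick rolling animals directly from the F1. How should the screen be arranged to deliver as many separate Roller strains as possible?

Start with what EMS leaves behind. An ethylated guanine may pair correctly for several replications before it mispairs and a mutation becomes fixed. In the customary late L4 or young adult parent, many germ cells have no replications left before fertilization. Fixation can therefore occur in just one lineage of the F1 embryo. If that lineage makes skin but no germline, the animal may roll without transmitting anything.

It follows that lesions need time to replicate inside the parent, which means treating young larvae. The apparent cost is a jackpot of identical siblings. An L1 has two diploid germ cells, so instant fixation would reach a quarter of its brood. However, the same delay usually shrinks such clones to a handful. Treating L1s also cuts broods by roughly a third.

This reasoning gives the procedure.

1. Bleach adults, hatch the eggs overnight without food, and feed the arrested larvae together to exclude older animals.
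2. Apply EMS at about L2, accepting L1 to L3. Find the first molt on a pilot plate by the pause in pumping and movement. A pale vulval crescent marks L4, which is later than ideal.
3. Distribute parents over many plates and search throughout the brood.
4. Single several rollers per positive plate, since some will be sterile, but count one independent line per plate.
5. Score the F2. Heterozygotes give about three-quarters rollers, occasional homozygotes give only rollers, and probable mosaics give none.
6. Divide transmitting candidates by fertile candidates, and treat earlier if that fraction is low.

The evidence is limited, comes from C. elegans and infers mosaicism from failed transmission. The disadvantage is clear for adults and less certain for L4s, while L2's edge over neighboring stages is tentative. Check in C. briggsae by comparing independent heritable lines per treated parent.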